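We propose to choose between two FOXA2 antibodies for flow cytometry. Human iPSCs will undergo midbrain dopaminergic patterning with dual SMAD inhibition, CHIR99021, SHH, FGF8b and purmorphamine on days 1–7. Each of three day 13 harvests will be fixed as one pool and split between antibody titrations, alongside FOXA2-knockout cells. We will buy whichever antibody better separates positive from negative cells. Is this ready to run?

**Review.** The usual objection, variation between differentiations, is met by testing both antibodies on each pool.

I also considered whether an early marker is being taken for a finished process, which overstates success when later steps fail. Malaria cysts in a mosquito's gut do this in the heat, when many infections never reach the salivary glands. With purmorphamine ending on day 7, these cultures may indeed be rich in FOXA2 and poor in EN1, and so less completely midbrain than they appear.

That would matter only to a conclusion about midbrain identity. This comparison needs cells that contain FOXA2 and cells that lack it. FOXA2 is widespread with either short or continued exposure, and both antibodies meet the same cells, whatever their EN1 status. I recommend proceeding with the seven-day schedule and the titrations as proposed.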